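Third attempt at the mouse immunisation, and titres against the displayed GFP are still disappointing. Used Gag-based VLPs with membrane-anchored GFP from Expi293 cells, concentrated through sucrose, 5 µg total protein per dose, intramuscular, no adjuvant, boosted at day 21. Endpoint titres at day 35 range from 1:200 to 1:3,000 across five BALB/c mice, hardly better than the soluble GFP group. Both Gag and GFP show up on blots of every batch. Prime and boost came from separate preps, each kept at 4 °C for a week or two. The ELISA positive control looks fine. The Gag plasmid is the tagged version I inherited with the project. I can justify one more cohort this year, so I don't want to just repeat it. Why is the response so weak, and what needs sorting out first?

I suspect too little GFP on actual particles. Sucrose pellets from Expi293 cells carry plenty of vesicles and host protein, so 5 µg may contain very little antigen, and blots don't establish surface display. Even Gag that fails to form VLPs can pellet well, probably on shed membrane.

First, sequence the inherited plasmid for deletions and tag position, since tags can impair budding, particularly by blocking N-terminal myristoylation. Compare it with untagged, full-length Gag by EM, looking for dense spherical shells roughly 100 nm across, and switch if that makes better particles. Then check that Gag and GFP comigrate on a density gradient, confirm exposure by anti-GFP immunogold EM, and quantify GFP against a standard. Low display calls for more GFP plasmid or another anchor.

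Lack of adjuvant and ageing preps may also contribute. For the cohort, use one characterised batch, frozen in single-use aliquots with sucrose and checked after thawing. Aim for about 1 µg GFP per dose, comparing VLPs with and without AddaVax against matched, adjuvanted soluble GFP. Boost again if day 35 titres disappoint.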